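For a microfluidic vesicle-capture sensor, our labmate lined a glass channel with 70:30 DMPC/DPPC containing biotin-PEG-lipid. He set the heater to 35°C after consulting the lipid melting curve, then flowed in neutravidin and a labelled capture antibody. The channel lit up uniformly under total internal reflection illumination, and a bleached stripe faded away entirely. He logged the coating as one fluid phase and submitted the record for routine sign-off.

The record establishes only connected fluid. Melting curves describe lipid without protein, whereas bound neutravidin seems able to induce gel nanodomains a few degrees above that range. These escape optical detection, and antibodies bypass them to refill the stripe.

Before sign-off, reproduce the coating on open glass and examine it by atomic force microscopy at 35°C, before and after coupling. Time identical stripes on matched, protein-coated DMPC too, since slower refilling in the mixture suggests obstacles. Because evidence is sparse, confirm that heating reversibly clears any domains before calling them gel.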